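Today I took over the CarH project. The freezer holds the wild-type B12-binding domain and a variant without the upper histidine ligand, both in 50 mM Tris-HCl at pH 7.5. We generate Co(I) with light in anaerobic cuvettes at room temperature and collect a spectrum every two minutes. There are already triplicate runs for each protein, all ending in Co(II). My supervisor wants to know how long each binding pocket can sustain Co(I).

These triplicates all share one buffer, so they cannot answer a question about the pocket alone. In this Tris solution I should expect Co(I) to be gone in an hour or two, and both forms of CarH keep it longer in phosphate. Being a weaker proton donor does not make Tris the safer choice.

I therefore need four samples, with each protein in each buffer. For the phosphate pair, I will exchange fully into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. I will adjust salt in the Tris pair to match ionic strength and hold pH, temperature, degassing and light exposure constant.

Where the 388 nm loss and 475 nm gain are exponential, A(t) = A∞ + ΔA·exp(−kt) gives me k, and ln(2)/k gives the half-life. EPR of timed, frozen aliquots should show Co(II) appearing in step.

I will compare wild type with variant only within a buffer and present the phosphate half-lives, with full conditions, as lower bounds. I will not claim that Tris itself reacts, since impurities or effects on the protein have not been ruled out.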